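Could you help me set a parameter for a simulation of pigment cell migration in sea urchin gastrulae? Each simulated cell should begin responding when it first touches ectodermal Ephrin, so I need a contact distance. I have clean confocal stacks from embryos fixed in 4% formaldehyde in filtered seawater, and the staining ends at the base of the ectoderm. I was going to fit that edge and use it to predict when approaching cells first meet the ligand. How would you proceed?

Collect new images before fitting anything. Your fixative, like methanol, gives believable ectodermal labeling while stripping away cytonemes, the basal extensions carrying most Ephrin signal. Your distance could be 15 µm short.

Transfer live gastrulae, with minimal seawater, into cytoskeleton-preserving PEM fixative for 20 minutes. A reasonable first formulation is 100 mM PIPES (pH 6.8), 5 mM EGTA and 2 mM MgCl₂ with 4% formaldehyde, but validate it with phalloidin. Then measure how far Ephrin-positive threads penetrate the blastocoel and simulate using that distribution. Treat signaling upon thread contact as a model assumption.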